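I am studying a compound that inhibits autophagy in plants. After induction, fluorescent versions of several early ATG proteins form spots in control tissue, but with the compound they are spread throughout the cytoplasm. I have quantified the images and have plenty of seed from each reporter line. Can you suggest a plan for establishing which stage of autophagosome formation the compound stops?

Your images show that the compound prevents detectable puncta. A spot appears only when clustered molecules outshine the background, so proteins on many tiny membranes can look cytosolic. Calling this failed recruitment could put the block too early. Measure membrane association and ATG8 lipidation separately.

1. Prepare uninduced, induced plus vehicle, and induced plus compound samples. Match the imaging lines, tissue, dose and timing, so that blots and pictures describe the same state.
2. Homogenize in cold, detergent-free sucrose buffer. Clear twice at 1,600 × g for 15 minutes, reserve some total lysate, and pellet membranes at 137,000 × g for 20 minutes.
3. Blot lysate, supernatant and pellet for several early proteins, including ATG12–ATG5. The lysate reveals altered abundance or conjugation.
4. Verify separation with membrane-bound PIP2;7 and soluble UGPase. Within each experiment, calculate relative association as (target/PIP2;7 in the treated pellet) ÷ (target/PIP2;7 in the vehicle pellet).
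5. Resolve ATG8 from ATG8–PE on a 13% gel containing 6 M urea, identifying the lipidated band by its absence from an atg5 null. Sample at around 30 minutes, before turnover lowers it. A time course with and without concanamycin A helps distinguish production from degradation.

If early proteins leave the pellet while totals hold, impaired recruitment or retention is supported. If they stay or accumulate while ATG8–PE falls, the block probably follows membrane association and lies at or before lipidation. If both persist, suspect an assembly defect that spares lipidation. Arabidopsis lipidates ATG8 without ATG13 or ATG9, so that band cannot prove normal initiation.

A crude pellet contains many membranes and possibly aggregates, leaving stalled phagophores an inference. Test aggregation by flotation or detergent treatment, and location by immunoelectron microscopy. Finally, check viability, confirm that the compound affects its intended target, and seek genetic confirmation.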